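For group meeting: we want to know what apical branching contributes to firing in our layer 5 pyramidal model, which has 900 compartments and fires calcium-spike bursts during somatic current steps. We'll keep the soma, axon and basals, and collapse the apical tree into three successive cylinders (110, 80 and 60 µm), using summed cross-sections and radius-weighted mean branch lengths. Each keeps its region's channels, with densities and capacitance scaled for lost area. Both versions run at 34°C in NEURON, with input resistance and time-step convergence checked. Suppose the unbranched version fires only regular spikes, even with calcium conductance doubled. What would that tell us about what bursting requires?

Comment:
Before crediting branching with a lost burst, we need to know what else the collapse changes. Membrane area is the obvious candidate, but scaling densities and capacitance should preserve each region's total conductance and charging load. Numerical error or altered kinetics also seem unlikely, since we check time-step convergence and run both versions at 34°C.

The lengths are harder to dismiss. Our cylinders add up to 250 µm, whereas the calcium initiation zone of a large layer 5 cell usually lies several hundred micrometres out, with the tuft beyond it. Summing cross-sections is sensible for branches in parallel. Averaging branch lengths, however, shortens the path wherever those branches actually lie end to end, as successive trunk sections do. We may therefore have kept all the channels while discarding much of the axial resistance between them and the soma.

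That changes where their charge goes. In the full tree, calcium current can sustain a local plateau, partly sheltered from the soma, and feed back enough current to trigger further spikes. On a short, thick cable, it drains readily into the soma and basals, and the potassium currents following each action potential can repolarise the dendrite before a plateau develops. Matching somatic input resistance would not expose this, because that steady measurement is dominated by nearby membrane. Nor would doubling calcium conductance settle it, since extra channels accomplish little if the voltage never stays high enough to recruit them.

So we would read regular spiking as showing that this particular reduction fails to burst, most plausibly because it has lost electrical separation between soma and calcium zone. We can be very sure it would not establish a requirement for branching, though only moderately sure of that explanation. Before presenting any such claim, we'll run one more unbranched version, lengthened to match the original soma-to-calcium-zone attenuation with regional conductance and capacitance totals held fixed. If bursts return, branching is dispensable for them in our model.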